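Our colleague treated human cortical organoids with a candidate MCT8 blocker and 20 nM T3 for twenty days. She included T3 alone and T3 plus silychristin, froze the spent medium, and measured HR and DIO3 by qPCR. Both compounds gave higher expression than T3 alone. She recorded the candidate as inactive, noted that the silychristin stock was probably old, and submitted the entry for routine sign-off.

Neither conclusion can be signed off. Active silychristin can produce this very increase during chronic T3 exposure. Nor does matching it establish that the candidate blocks MCT8, since inhibiting deiodination raises the same genes.

The freezer may hold the answer. She should assay T3, 3,3′-T2 and 3′-T1 by LC-MS/MS, provided the medium was collected at one fixed interval, 48–72 hours after a complete change. She also needs T3 medium incubated in parallel without organoids, and should repeat the run if that is missing, adding 30 µM iopanoic acid as a deiodinase reference.

The endpoint is the fraction consumed, 1 − (T3 with organoids / T3 without organoids). Silychristin must clearly reduce it for the run to count. If the candidate does too, without smaller organoids or extra apoptosis, she should calculate T2 / (T2 + T1). A value resembling T3 alone favours transport inhibition, whereas one approaching unity favours deiodinase inhibition. That distinction rests on only one reference compound per mechanism, so she should confirm that the references separate in her line.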